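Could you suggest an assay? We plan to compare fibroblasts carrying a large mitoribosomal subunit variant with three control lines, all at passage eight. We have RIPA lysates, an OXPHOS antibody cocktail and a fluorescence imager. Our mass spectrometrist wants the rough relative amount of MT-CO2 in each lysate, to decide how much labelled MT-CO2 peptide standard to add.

Whenever one component of a larger machine is measured, I ask what it is being made to represent. A part can be plentiful while the machine fails, so inferring performance from it can flatter the sample. In mitoribosomal fibroblasts, MT-CO2 can stay normal even though COX4 and complex IV activity are reduced.

That error requires a leap from the protein to the enzyme, and your colleague makes none. The amount of standard depends on how much MT-CO2 is in the tube, working or not.

Use the ordinary cocktail blot. Load equal protein within the linear range, normalise MT-CO2 to a total protein stain, and divide by the control mean. Send those ratios as relative MT-CO2 abundance.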